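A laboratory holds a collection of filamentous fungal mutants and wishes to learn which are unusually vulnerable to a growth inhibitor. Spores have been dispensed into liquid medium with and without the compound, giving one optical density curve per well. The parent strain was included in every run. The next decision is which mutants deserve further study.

Test every mutant on agar as well as in liquid, at both moderate and strong doses, before rejecting any. The reasoning is that growth depends on how many spores germinate, when growth starts, and how fast hyphae advance. Mutations can affect these separately, and a short turbidity curve may barely register the last. Each therefore needs its own score: germinated fraction, treated minus untreated lag, and treated/untreated radial rate. Keep whatever repeatedly fares worse than the parent on any score. Only a few examples underlie this advice, so tally disagreements between formats for your own fungus.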